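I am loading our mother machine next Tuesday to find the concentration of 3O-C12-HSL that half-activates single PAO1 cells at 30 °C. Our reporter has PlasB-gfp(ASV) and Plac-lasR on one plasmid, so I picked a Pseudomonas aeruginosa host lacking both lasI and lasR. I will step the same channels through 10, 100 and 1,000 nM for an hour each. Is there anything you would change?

Switch to ΔlasI with native lasR unless you have shown complementation, because Plac-lasR can leave your double mutant unresponsive. Give each dose its own uninduced cells for at least six hours. GFP(ASV) may take about six hours to halve, so hourly steps would neither plateau nor reset. Your top dose may also miss saturation. Begin with solvent and a logarithmic series spanning 1 nM to 10 µM or higher, verify the plateau, then concentrate doses near the midpoint. Experience varies between laboratories, so test induction in both hosts and watch a washout yourself.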